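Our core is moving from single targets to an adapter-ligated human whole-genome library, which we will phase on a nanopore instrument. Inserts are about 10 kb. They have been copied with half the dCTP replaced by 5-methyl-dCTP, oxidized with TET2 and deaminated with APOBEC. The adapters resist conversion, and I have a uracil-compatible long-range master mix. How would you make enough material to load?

A quick master-mix run could make your library look short or empty, because long converted inserts may barely amplify on ordinary nucleotides. Supplying 5-methyl-dCTP again during amplification can rescue them without altering their patterns.

Get the enzyme with separate nucleotides. Use dCTP and 5-methyl-dCTP at 100 µM apiece, and the other three at 200 µM apiece. The benefit is unproven for whole-genome libraries, so pilot this beside an unsupplemented reaction and compare full-length yields. Check nanopore basecalling on the pilot too, since the product will carry artificial methylation.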